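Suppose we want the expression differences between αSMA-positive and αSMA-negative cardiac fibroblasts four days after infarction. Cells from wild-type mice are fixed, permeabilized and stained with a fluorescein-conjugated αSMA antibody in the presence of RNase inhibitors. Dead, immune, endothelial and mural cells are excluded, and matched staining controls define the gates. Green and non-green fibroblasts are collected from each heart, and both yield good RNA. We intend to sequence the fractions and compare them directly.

Whether a direct comparison works depends on how a cell becomes green. When the colour comes from a promoter-driven reporter, it can trail the protein. An αSMA-GFP reporter can miss most αSMA-positive cells four days after infarction, then agree well by about day 10.

To derive the consequence, take N fibroblasts, of which a fraction p contain αSMA. Let s be the fraction of those that are green, and v the fraction of green cells that contain αSMA.

1. There are Nps green cells with the protein and Np(1 − s) dark cells with it.
2. Genuine positives make up a fraction v of the green gate, so that gate holds Nps/v cells.
3. The dark gate holds the remaining N(1 − ps/v) cells.
4. Its contamination is therefore c = p(1 − s)/(1 − ps/v).
5. For a gene expressed at level A in positive cells and B in negative cells, with similar RNA content per cell, the green fraction reads vA + (1 − v)B and the dark fraction reads cA + (1 − c)B.
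6. Subtraction gives an observed difference of (v − c)(A − B).

A delayed reporter lowers s, raises c and so shrinks the difference.

Here, however, the green signal comes from an antibody bound to αSMA itself. There is no reporter to wait for, so the early harvest creates no hidden population of that kind. Within ordinary staining and sorting error, s and v are near one, c is near zero, and the observed difference is A − B.

Proceed as planned, with no reporter pilot or change of day. Make the routine check of αSMA staining and Acta2 RNA in the collected fractions, prepare fixation-compatible libraries, and test differential expression with the samples paired by heart. The result can be read as αSMA-positive versus αSMA-negative fibroblasts at day 4.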